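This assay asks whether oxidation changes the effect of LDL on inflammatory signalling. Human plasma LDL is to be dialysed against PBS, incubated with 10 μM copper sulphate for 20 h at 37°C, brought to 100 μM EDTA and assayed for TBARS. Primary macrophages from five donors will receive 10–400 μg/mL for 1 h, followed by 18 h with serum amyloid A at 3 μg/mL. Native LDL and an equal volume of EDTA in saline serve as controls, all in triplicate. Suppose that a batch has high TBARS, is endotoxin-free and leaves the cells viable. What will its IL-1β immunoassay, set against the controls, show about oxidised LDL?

I start with what separates the oxidised sample from its controls besides oxidation. It carries copper, which neither native LDL nor EDTA in saline supplies, so a copper effect wouldn't cancel. If the stock is roughly 1–2 mg/mL, the top dose delivers about 2–4 μM copper with 20–40 μM EDTA. That tenfold excess of chelator should hold most of the copper tightly, even against the calcium in the medium. To explain a substantial change in IL-1β, a few micromolar of chelated copper would have to act potently on cells that remain viable, which I think unlikely. Adding matched copper to the EDTA control would check this cheaply.

Could the oxidation products themselves be peculiar to copper? Twenty hours gives heavily oxidised LDL, but its aldehydes, oxysterols and oxidised phospholipids largely come from ordinary lipid peroxidation chains, whichever agent starts them. That limits extrapolation to mildly oxidised or myeloperoxidase-modified LDL, without making the result an artefact.

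I also wonder about serum amyloid A binding to lipoprotein, which can reduce its activity. LDL is in large excess by mass, so some suppression could occur without any oxidation. Native LDL at matched protein doses measures that baseline. If oxidation changes the binding, that is still a real effect of oxidation, although the immunoassay won't distinguish it from an action within the cell.

I therefore expect the comparison to be interpretable. Serum amyloid A should induce IL-1β in the EDTA control, and oxidised LDL will most likely reduce it dose-dependently and more strongly than native LDL, since oxidised lipids can dampen the Toll-like receptor signalling that this response needs. Such a difference, compared within donors, would show that oxidation makes this LDL more suppressive of serum amyloid A-induced IL-1β release. It would not establish whether priming or inflammasome activation is the step affected.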